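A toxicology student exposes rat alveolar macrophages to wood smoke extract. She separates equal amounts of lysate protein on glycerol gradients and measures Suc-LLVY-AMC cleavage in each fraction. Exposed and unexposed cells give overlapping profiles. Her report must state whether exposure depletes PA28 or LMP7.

1. What is the usual reading of these profiles, and what is wrong with it?

Answer: Unchanged activity is taken to mean that both proteins remain. Yet mouse macrophages can lack PA28α/β with little effect on the peak. When LMP7 is absent, β5 substitutes, and published accounts point to less, equal or more cleavage. That disagreement is unexplained, so her profiles exclude neither loss.

2. Which measurement would answer her question?

Answer: She should immunoblot every exposed and unexposed lysate for LMP7 and PA28, comparing bands at equal loading. A reproducibly weaker band indicates depletion even beside a normal peak. PA28β is a useful marker, although it can miss selective PA28α loss or failed docking.

3. Can she assume that rat cells behave like mouse cells?

Answer: No. Results already vary between labs, and her cells may contain fewer immunoproteasomes. She should run replicate wild-type, PA28-deficient and LMP7-deficient rat cells, ideally knockouts, through her procedure. Dividing each summed peak by the wild-type value will show whether either loss shifts activity beyond the scatter, and which way.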